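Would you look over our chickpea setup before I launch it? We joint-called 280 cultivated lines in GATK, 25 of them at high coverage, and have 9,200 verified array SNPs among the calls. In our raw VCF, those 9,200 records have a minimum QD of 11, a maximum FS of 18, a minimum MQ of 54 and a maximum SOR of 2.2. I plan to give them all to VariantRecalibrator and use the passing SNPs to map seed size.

The standard approach uses every verified marker for training and truth, and it goes wrong when some are poorly called in the cohort's own reads. Those sites teach the model to tolerate artifacts and force a sensitive tranche to lower its cutoff. The warning signs are marker records with QD < 2, FS > 60, MQ < 40 or SOR > 3.

Your worst values are comfortably on the good side of all four limits, and they come from the very callset you will recalibrate. There is nothing to remove, so go ahead with all 9,200.

Set the list as both training and truth, with a prior of 13 for about 95% confidence. Fit the SNP model to the raw VCF, starting with DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff. Then run ApplyVQSR at 99.9%.

As routine quality control, compare principal component clusters and linkage disequilibrium decay with those from your 25 high-coverage lines. Choose a stricter tranche if the clusters smear or the decay is faster. Otherwise, move on to mapping seed size.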